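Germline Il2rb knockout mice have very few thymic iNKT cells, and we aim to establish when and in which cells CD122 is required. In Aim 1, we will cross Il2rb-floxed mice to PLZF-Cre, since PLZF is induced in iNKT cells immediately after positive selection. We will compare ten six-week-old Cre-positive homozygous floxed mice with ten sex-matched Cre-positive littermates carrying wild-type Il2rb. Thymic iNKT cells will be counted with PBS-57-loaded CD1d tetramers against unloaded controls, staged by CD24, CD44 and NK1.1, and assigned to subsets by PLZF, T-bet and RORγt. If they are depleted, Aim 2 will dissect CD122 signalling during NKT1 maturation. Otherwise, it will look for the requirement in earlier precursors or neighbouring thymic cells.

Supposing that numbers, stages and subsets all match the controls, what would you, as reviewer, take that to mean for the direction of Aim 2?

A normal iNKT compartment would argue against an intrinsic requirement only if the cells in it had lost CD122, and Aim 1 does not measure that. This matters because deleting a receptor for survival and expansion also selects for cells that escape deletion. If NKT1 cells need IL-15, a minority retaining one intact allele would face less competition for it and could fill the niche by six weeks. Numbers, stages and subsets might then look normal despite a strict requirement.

Even in cells that do delete, when does the receptor actually disappear? PLZF induction marks only the start of that process. Cre must accumulate, both alleles must recombine, and existing message and protein must decay. A cell that deletes late may already have made plenty of CD122 and finished most of the divisions that would dilute it. It could pass the step that needs the receptor and still be scored as a knockout at six weeks. Neither the Cre-positive controls nor more mice would expose this.

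I would therefore read normal populations as showing only that the cells tolerate whatever loss was achieved. An intrinsic requirement after selection would remain open, and I would not redirect Aim 2. I would ask for surface CD122 at each of stages 0 to 3, relative to stage-matched controls and staining background, together with genotyping of cells sorted from those stages to distinguish escape from lingering protein. Looking elsewhere would be justified only if most cells lose the protein before NKT1 maturation and still mature normally.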